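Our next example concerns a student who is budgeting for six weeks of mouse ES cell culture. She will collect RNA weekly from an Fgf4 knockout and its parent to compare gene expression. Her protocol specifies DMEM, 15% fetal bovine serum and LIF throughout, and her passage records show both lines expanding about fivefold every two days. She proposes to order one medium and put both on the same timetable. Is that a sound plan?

It is. You may remember that this knockout can lose much of its proliferation rate over many passages, but remember the conditions too. That happens in serum-free 2i+LIF, and the remedy is to maintain the cells with serum added. Look at her recipe. She has serum in the dish for all six weeks, and she is not using 2i at all. The warning does not extend to her cultures, and her records come from the very medium she intends to use.

So she proceeds normally. She seeds both lines at equal density, feeds them daily and splits them about 1:5 every second day, counting as she goes. For each collection she divides the number of cells required by the expansion per passage. If she wants two million, she plates 400,000 and a little extra two days beforehand. She harvests both genotypes at similar confluence and at the same time after feeding, using one serum lot throughout, since all of these affect expression. She can place her order as written.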